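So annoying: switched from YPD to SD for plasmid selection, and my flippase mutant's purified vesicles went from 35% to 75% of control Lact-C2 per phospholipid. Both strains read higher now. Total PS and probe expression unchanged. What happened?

My best bet is PS-independent Lact-C2 background, which can be much higher in SD, lifting both strains and compressing the difference. Check your raw numbers, including phosphate: background alone requires equal gains, with your control rising about 2.6-fold.

Its size is uncertain, so measure PS-free cho1Δ vesicles with the same probe in each medium, giving all cultures 1 mM ethanolamine. Probe-free vesicles miss nonspecific binding. Using fluorescence per phospholipid, calculate (mutant − cho1Δ) / (control − cho1Δ).

If the media still disagree, SD may have changed exposed PS or saturated binding, since it lacks choline and ethanolamine and is low in inositol. Grow all three strains in YPD, SD, and SD with 1 mM choline and 75 µM inositol, harvesting at matched OD. Include empty vector if the plasmid is new, since it might partly rescue. If supplements restore the gap, keep them. If not, use YPD with a drug-selectable plasmid.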